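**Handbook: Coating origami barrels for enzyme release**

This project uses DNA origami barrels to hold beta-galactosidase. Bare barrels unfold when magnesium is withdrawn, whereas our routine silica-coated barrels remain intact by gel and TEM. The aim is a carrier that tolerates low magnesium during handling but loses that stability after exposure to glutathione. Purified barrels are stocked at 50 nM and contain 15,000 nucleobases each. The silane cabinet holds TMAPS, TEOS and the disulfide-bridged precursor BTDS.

1. **Replace TEOS completely with BTDS.** This choice matters most. Blending them looks like a way to balance strength and degradability, but a coating can resist glutathione even with BTDS in fivefold excess. TEOS probably lays down an uncleavable network before much of the bulkier silane is incorporated.

2. **Calculate doses per nucleobase.** Moles of silane equal origami concentration × volume × nucleobases per origami × molar excess. This scales the dose to the DNA present. A 200 µL portion of stock contains 150 nmol of nucleobases.

3. **Prime with a sixfold excess of TMAPS, here 0.90 µmol.** This cationic silane binds the DNA and gives the coating somewhere to start.

4. **Add undiluted BTDS at 125-fold excess, here 18.75 µmol, and rotate for four days.** BTDS deposits slowly, so the 15-fold excess and six hours that suit TEOS will not do.

5. **Incubate aliquots with and without fresh 10 mM glutathione for three hours, then wash.** The untreated aliquot distinguishes a cleavable coating from one that never protected anything.

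6. **Challenge both in magnesium-free Tris-acetate-EDTA for at least three hours.** Reduced barrels may retain visible silica, so appearance alone cannot show whether protection is gone. Include bare barrels to prove that the challenge works and TEOS-coated barrels as a permanent reference.

7. **Read the outcome by gel or TEM.** Only bare and reduced BTDS barrels should disintegrate. If unreduced BTDS barrels fail too, raise the dose and extend the reaction. Adding TEOS to strengthen them risks making them permanent.

8. **Repeat the check for each design and any proposed blend.** The warning about mixtures rests on little evidence, drawn from crystals, and findings elsewhere are mixed. Smaller TEOS fractions or longer reduction may behave differently. Assay enzyme activity separately, because barrel disassembly does not show that the cargo still works.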